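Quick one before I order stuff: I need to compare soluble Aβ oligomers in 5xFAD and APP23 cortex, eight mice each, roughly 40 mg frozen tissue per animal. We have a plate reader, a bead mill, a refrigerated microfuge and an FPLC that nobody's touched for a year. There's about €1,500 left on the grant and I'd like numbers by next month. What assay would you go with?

I'd buy an oligomer sandwich ELISA that uses the same N-terminal antibody for capture and detection, such as IBL's 82E1-based kit, and run it on TBS extracts. Monomers have only one copy of the epitope, so the signal needs aggregates. One kit should fit your budget, but confirm price and delivery before planning on two. Leave the FPLC alone, as reviving it and assaying fractions would eat both the month and the money.

1. Homogenise each piece in 400 µl of cold, detergent-free TBS with protease inhibitors. Use short, gentle, identical bead mill runs, because milling can break plaques, probably diffuse ones especially, into apparently soluble fragments.
2. Spin at top speed, ideally about 20,000 g, for 30 to 60 minutes at 4 °C. Freeze single-use aliquots in low-binding tubes and keep the pellets.
3. Use two or three strips to titrate a pool from each strain at 1:2, 1:10 and 1:50. Include wild-type extract if you can get it, and fresh Aβ40 monomer to check selectivity.
4. Run all 16 mice in duplicate on one plate at a dilution in the linear range. With standards, that takes about 48 wells, so the pilot fits within the same kit.

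Report the results as standard equivalents per mg of tissue, and call them soluble aggregates, since a microfuge leaves protofibrils and small fibril fragments in suspension. A strain with looser deposits can read higher despite having fewer small oligomers, so the ranking can reverse with a harder spin. Both your lines form compact plaques, so this may matter less here. To check, borrow an ultracentrifuge if you can, spin part of each strain's pool at 100,000 g for an hour and assay both versions. If the order changes, use that stricter soluble fraction for all 16 mice.

If the kit can't arrive in time, build the same assay from unlabelled and biotinylated 82E1, allowing a couple of weeks for optimisation. That is also cheaper if you'll run many more plates. I wouldn't rely on A11 dot blots or 6E10 westerns for quantification.

Check the ages and sexes before ordering. 5xFAD mice deposit from about two months and APP23 from about six, so an age-matched difference may mostly reflect plaque load. Spend any remaining money on measuring total Aβ in the pellets.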